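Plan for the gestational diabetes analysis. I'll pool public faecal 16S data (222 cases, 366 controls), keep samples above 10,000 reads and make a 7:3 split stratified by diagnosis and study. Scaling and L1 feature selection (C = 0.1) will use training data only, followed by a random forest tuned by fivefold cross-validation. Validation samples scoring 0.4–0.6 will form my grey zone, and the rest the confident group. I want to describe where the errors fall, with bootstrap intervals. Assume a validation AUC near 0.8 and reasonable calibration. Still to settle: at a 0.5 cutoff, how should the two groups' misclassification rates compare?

A random forest score averages the trees' predictions, and with reasonable calibration it approximates the probability of gestational diabetes. At a 0.5 cutoff, the chance of error is therefore the smaller of p and 1 − p. That is 40–50% within the grey zone, falling to 20% at scores of 0.2 or 0.8.

Would another classifier put different samples in the grey zone? Some, yes, which would matter if I were calling those women biologically intermediate. I'm only describing where this model makes its errors, and calibration fixes that pattern whichever samples fill the band.

So the grey zone should have the clearly higher misclassification rate, roughly 45%, against roughly 20% in the confident group at an AUC near 0.8. The validation set will hold at most about 176 samples. If around 40 are grey, their bootstrap interval will span roughly 15 percentage points either way, with a tighter one for the confident group. I'll report both rates, the group sizes and the difference, expecting about twice the error rate in the grey zone, although the larger confident group may still contain more errors in total.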